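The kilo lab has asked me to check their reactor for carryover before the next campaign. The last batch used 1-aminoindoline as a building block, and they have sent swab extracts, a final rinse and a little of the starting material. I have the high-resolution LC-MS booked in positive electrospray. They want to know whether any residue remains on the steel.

A false "clean" is the costly mistake here. The calculated [M+H]⁺ is 135.0917, but a readily oxidised amine like this may register mostly 2.01565 lower, at 133.0760. Its methyl relative, indapamide impurity C, can do so. That is slender evidence for my compound, so both masses start as equals.

I will dissolve some starting material just before use, take a low-energy full scan, and view each mass in its own ±0.003 Da window. Spiked blank swabs will tell me which ion stands above the noise most reliably. I won't insist on the fainter one in barely detectable residues.

The catch is that protonated 1-aminoindole is also exactly 133.0760. Only retention time can tell me which compound I have, so I will try to borrow that standard too. I will also track the ion ratio and response across spike levels, swabs, rinse and the length of the sequence.

If both traces are blank, I will inspect 131.0604 for more oxidised residue before replying.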